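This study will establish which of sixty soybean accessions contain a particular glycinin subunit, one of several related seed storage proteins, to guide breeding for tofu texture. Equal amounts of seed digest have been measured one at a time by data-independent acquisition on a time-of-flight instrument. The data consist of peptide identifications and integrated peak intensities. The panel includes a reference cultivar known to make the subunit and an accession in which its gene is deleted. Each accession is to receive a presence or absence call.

The conventional criterion of two unique peptides could pass accessions that lack this subunit, since members of close families can attract background identifications. Defining absence as no peptides could fail too, because every accession may show a few. We will therefore judge the extent and the strength of the signal jointly.

We will first remove peptides matching any other protein and map the remainder onto the mature subunit. The scorable region will comprise all residues they cover in at least one accession. Coverage will equal 100 × residues covered by exclusive peptides in an accession / scorable residues. Imputed values will not count as detections.

Next, we will fix a set of non-overlapping exclusive peptides spanning that region and compare their intensities, peptide by peptide, across the panel. The deletion accession will define background, and the reference cultivar will show a true positive pattern.

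We will plot coverage against mean intensity and draw cutoffs in the gap between groups, borrowing no published thresholds. Nearly complete coverage with uniformly strong signal will be scored present. Fragmentary coverage with trace signal will be scored absent, even with several identifications. Intermediate or discordant accessions will remain unresolved. If the points form a continuum, or exclusive peptides are too few, we will report abundance only.

The same analysis will be applied to an abundant glycinin expected in all accessions. A parallel decline will prompt a check of loading and run quality.

This scoring has limited validation, and its transfer from counts to these intensities is an expectation, so representative calls will be checked by genomic sequencing. Absence will mean no convincing evidence of intact protein.

Any follow-up using tandem mass tags will omit the coverage test, because negatives multiplexed with positives can appear almost fully covered. It will instead compare intensities with known negatives in the same batch, with independent confirmation.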